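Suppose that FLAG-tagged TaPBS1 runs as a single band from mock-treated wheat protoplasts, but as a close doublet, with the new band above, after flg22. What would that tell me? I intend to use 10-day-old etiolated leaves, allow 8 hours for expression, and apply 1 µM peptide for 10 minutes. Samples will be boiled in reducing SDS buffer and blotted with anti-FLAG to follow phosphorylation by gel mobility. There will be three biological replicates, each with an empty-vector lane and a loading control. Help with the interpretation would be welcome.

I start with what could put a second FLAG-reactive band just above the first within ten minutes. That is very little time to build up a different translation product, so I am looking at a change to protein that was already there. Cleavage would normally give a smaller band, and boiling in reducing SDS should remove noncovalent partners and disulfide-linked forms. A covalent modification fits best, and the timing suits phosphorylation, since related receptor-like cytoplasmic kinases such as BIK1 are phosphorylated within minutes of flagellin perception.

Could it be a different modification? A single ubiquitin adds about 8.5 kDa, which on a kinase of roughly 50 to 60 kDa should give a clearly separated band. A close doublet is much more typical of phosphorylation. Mobility alone cannot identify the chemical group, but I think the alternatives are considerably less likely.

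I also wonder about the stress of making and handling protoplasts, which can activate defense kinases. To explain this result, though, it would have to affect only the peptide-treated sample. The mock cells have been through the same isolation and eight-hour wait and give one band, so handling is a poor explanation, provided the mock addition is matched. The empty-vector lane likewise deals with an unrelated protein recognized by the antibody.

I would read the doublet as evidence that flg22 rapidly induces modification, most likely phosphorylation, of part of the TaPBS1 pool, placing it downstream of flagellin perception in these cells. To confirm that, I would treat an extract prepared without boiling in SDS with lambda phosphatase, expecting the upper band to collapse unless phosphatase inhibitors are included. The upper band's share estimates the shifted fraction, although the lower band may carry phosphates that do not affect mobility. The result would not identify the sites or responsible kinase, or show that TaPBS1 is activated or required for immunity.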